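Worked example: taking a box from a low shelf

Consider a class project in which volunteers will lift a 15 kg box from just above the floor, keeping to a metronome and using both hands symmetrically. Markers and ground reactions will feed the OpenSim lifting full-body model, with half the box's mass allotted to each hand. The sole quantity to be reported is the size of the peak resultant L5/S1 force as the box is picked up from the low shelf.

Such estimates arise by giving each hand the force F = −(m/2)(a − g), where m is box mass, a is hand acceleration and g is the gravity vector. This overstates lumbar peaks at table height and at low-shelf placement, and shifts peak timing. Here, however, only the size of the low-shelf pickup peak is wanted, and that should agree closely with a simulation using measured hand forces. As results vary among laboratories, confirm in a few trials that the vertical pelvis residual does not spike at that peak. The class should use the formula as planned.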